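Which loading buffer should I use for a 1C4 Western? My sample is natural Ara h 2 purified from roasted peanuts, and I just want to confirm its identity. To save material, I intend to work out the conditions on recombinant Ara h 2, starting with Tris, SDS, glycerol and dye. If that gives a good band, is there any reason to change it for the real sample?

Yes, you need to add dithiothreitol (DTT). The recombinant is detected by 1C4 with or without reduction, but your natural protein gives no detectable signal without it, even after heating in SDS. Optimizing on the control would lead you to a buffer that makes a good sample look empty.

Use a 4× stock of 200 mM Tris, 300 mM DTT, 4% SDS and 40% glycerol, plus bromophenol blue. Heat the sample in it at 1× for 10 minutes at 95 °C, then load 2 µg. Blot onto nitrocellulose, apply 1C4 at 1:1,000 and develop by the colorimetric alkaline phosphatase method. Look for bands around 16–18 kDa.

Is that dependable, or merely worth a shot? For your antibody and material, you can rely on reduction to restore detection. With raw peanuts, a crude extract or another monoclonal, the same behavior isn't established. There, DTT is something to test by running equal amounts of natural sample with and without it in separated lanes of one gel. You don't need that comparison, so save your material and go straight to DTT.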